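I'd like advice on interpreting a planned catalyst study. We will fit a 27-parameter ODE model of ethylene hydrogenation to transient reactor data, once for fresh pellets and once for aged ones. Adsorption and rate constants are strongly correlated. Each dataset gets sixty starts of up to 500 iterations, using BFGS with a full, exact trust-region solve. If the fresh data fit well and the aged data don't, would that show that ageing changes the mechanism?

That inference needs the search to find a good fit whenever one exists, so consider how it moves. At each iteration it extracts all the improvement promised by a stand-in for the real objective. Some of that promise is error, and a search free to use every direction has more opportunity to pursue it.

Your stand-in is built from BFGS curvature, pieced together from earlier gradients. If it misleads the steps, all sixty runs on the aged pellets could end above the true minimum. An incomplete search can only overstate the minimum misfit, so you might propose new surface chemistry where different constants would suffice.

In biochemical kinetics, an exact solve can produce fewer successful starts per gradient evaluation than a two-dimensional one, even with the algebra counted as free. Sensitivity to Hessian error is the likely explanation. The record across labs is uneven, and I can only suspect the same of your reactor.

Before claiming a change, rerun those sixty starts, minimizing the quadratic only in the plane of the gradient and the Newton direction. Obtain the latter by SVD least squares, which tolerates singularity. Pool the aged fits, call anything within two negative log-likelihood units of the best a success, and compare both total successes and successes per gradient evaluation. Continue with the plane unless the full solve is clearly superior, and question the mechanism only if the best fit is repeatedly reached and still poor.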